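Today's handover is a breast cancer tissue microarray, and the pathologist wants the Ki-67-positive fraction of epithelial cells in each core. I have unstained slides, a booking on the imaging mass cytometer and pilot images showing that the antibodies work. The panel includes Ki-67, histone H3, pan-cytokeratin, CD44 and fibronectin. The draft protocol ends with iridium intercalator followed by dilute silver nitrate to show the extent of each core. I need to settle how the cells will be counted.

Ordinarily I would count every iridium object as a nucleus and expand it to the counterstain boundary, but this protocol could give me a false denominator. Even 10 µM silver nitrate after the intercalator can produce flakes carrying both metals. Any counted as Ki-67-negative epithelial cells would lower the fraction. Excluding silver during analysis would not remove their iridium, so I am deleting the staining step itself.

I will follow the antibodies with two washes in Tris-buffered saline, ten minutes in intercalator and five minutes in fresh buffer. Then I will dip the slides in doubly distilled water and leave them overnight at room temperature.

Cytokeratin, CD44 and fibronectin can supply the boundaries. Each gets transformed as (intensity − low)/(high − low), using percentiles 0.5 and 99.5, and clipped to the range zero to one. I will average the well-stained ones and segment with iridium alongside.

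Before scoring Ki-67, I want iridium to agree with H3, both in overlays and in the Pearson correlation of cell means.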